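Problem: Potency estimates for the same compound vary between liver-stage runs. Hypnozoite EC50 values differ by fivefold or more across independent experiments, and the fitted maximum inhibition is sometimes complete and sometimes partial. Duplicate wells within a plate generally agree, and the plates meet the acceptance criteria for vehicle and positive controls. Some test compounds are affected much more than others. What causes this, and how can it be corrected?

The likeliest cause is that hepatocyte drug metabolism differs between runs. Donor lot, thaw quality and culture age all affect enzyme activity, so rapidly cleared compounds lose potency in active cultures, while those needing activation, such as primaquine, can gain it. Duplicates share the same cells, and a fully lethal positive control hides the shift.

Sort your results by hepatocyte lot, then compare two variable compounds and a consistent one on two lots, using the same sporozoites. Include wells with 1-aminobenzotriazole, a broad cytochrome P450 inhibitor, at about 100 µM, with its own vehicle control. Converging curves implicate metabolism, which you can confirm by measuring parent compound in the medium at 0 and 24 hours. The fix is to reserve one qualified lot, standardise culture age and replace compound daily during treatment.

Next, consider parasite age and classification. Young hypnozoites are susceptible to some compounds, including PI4K inhibitors, that spare mature ones. Stunted schizonts can also be counted as hypnozoites, producing a false partial plateau. Fix the dosing window, for example days 5 to 7, and read at day 12 if sizes overlap at day 8. If potency instead tracks the isolate on a single cell lot, report it by isolate.

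Compound handling is the other main suspect, particularly for lipophilic compounds that precipitate or stick to plastic. Compare fresh solution with the old stock on one plate, and inspect the top doses for crystals. Single-use aliquots and serial dilution in DMSO usually help.

Before repeating anything, overlay the raw curves, with hepatocyte nuclei counts alongside. Vivax hypnozoite counts can rebound at toxic doses, possibly because injured cells fail to clear damaged parasites, which lowers the fitted maximum and distorts the EC50. Refit without points showing both rebound and roughly 20% or more nuclei loss, keeping them visible on the plot. With few hypnozoites per well or no defined plateau, EC50 and maximum inhibition trade off in the fit, so you may simply need more replicates and a wider nontoxic range. In future, include a full titration of one affected compound in every run. If variation persists, rank compounds within runs and report the geometric mean and range from at least three experiments.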